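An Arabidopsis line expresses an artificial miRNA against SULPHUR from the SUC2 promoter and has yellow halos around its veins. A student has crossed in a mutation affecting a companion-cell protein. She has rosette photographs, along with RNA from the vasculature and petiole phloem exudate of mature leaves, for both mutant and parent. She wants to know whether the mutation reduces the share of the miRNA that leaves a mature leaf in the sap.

Keep the SUC2 reporter and compare exported with source miRNA in each genotype.

The calculation follows from the route. Companion cells make the RNA, which enters sieve elements, mostly through primary plasmodesmata, and travels to young leaves. That delivery becomes a problem when halos are used to judge local spread, because it sustains bleaching despite defective secondary plasmodesmata. Such a question needs an epidermal ATML1 driver. Here, however, export in the sap is the question, so SUC2 supplies the right cells.

Let V be amiRNA abundance in the source vasculature and E its abundance in exudate, collected and normalised identically across genotypes. To a first approximation, E = kV, where k reflects export efficiency. A fall in E could come from either factor, so divide to obtain k = E/V.

Relative export is therefore (E/V in the mutant) divided by (E/V in the parent). Estimate it from independent plants. A value reliably below one supports reduced export, provided that both genotypes yield sap comparably.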